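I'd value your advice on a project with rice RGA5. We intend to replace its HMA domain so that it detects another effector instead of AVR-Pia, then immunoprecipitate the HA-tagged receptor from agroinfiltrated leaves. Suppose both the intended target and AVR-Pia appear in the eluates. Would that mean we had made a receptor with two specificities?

Two bands would not establish that. AVR-Pia associates with RGA5 even when the HMA domain is missing, without triggering a response, so it could also accompany your chimera unrecognized. Put HMA-deleted RGA5 in your first co-IP, beside the wild type, chimera and an unrelated HA bait, at equal inputs. With clean background, similar deletion and chimera bands mean the remaining receptor suffices. Then score cell death with the helper RGA4, including a no-effector control and wild-type RGA5 plus AVR-Pia. Claim two specificities only if both effectors activate the chimera. If just the new one does, report a switch.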